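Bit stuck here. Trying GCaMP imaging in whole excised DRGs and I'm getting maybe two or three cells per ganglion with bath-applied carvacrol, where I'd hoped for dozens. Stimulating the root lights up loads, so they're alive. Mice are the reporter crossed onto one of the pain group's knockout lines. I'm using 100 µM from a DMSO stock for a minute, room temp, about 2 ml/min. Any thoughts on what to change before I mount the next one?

My bet is that too little carvacrol is reaching the neurons, but check which knockout this is before you mount another. Carvacrol excites DRG neurons mainly through TRPA1, so in a Trpa1 knockout or a double knockout including it, two or three cells could be the correct result. A TRPV1 knockout will probably still respond.

If TRPA1 is intact, 100 µM for a minute is a mild stimulus for a whole ganglion. The capsule slows diffusion, and at 2 ml/min much of that minute may go on exchanging the bath. Root stimulation bypasses both problems. Carefully peel the sheath off the imaging surface, then give 300 µM for three to five minutes and focus on the outermost cells. If peeling is difficult, soften it with about 1 mg/ml collagenase for five to ten minutes at 37 °C. Room temperature is fine for TRPA1, and I'd avoid millimolar carvacrol because it has nonspecific effects.

You may also be losing compound on the way, since carvacrol is volatile and soaks into soft tubing. Dilute it just before use in glass, mix thoroughly, keep DMSO around 0.1% and use a short PTFE line. Add it to already gassed solution and avoid vigorous bubbling. Run some dye through beforehand to see when it really arrives.

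On the next ganglion, apply carvacrol first, because TRPA1 desensitises, then 100 to 200 µM AITC and finally 50 mM KCl, with ten-minute washes. A weak or slow KCl response points to access. If KCl works and both agonists fail, suspect the genotype or poor reporter expression in small neurons, since root stimulation readily recruits large ones. Small cells responding to KCl rule out the latter. If AITC works but carvacrol doesn't, replace the stock.

Run a reporter-only mouse alongside if you can. If it's still sparse, try local application from a pipette, or dissociate a few spare ganglia and test them the next day, which removes the access problem altogether.

If yours is a TRPV1 knockout and fresh carvacrol still fails, bear in mind that this deletion can weaken some TRPA1 responses in cultured neurons while strong AITC still works. That varies between labs and agonists and may not apply to carvacrol, so check by comparing responder counts and response sizes with reporter-only cells on the same day.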